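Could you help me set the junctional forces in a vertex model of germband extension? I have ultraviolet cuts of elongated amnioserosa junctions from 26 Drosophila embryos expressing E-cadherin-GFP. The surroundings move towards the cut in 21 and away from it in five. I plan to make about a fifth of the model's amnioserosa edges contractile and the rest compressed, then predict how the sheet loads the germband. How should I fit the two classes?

First establish that the contractile class exists. Amnioserosa cells overlap, so nuclei often lie under junctions, and hitting one is associated with outward movement that resembles tension. Cadherin alone cannot reveal those hits. For now, call your five cases unexplained and possibly artefactual.

1. Repeat with histone-RFP added. Just before each shot, take a stack down through the nuclei, including those of neighbouring cells.
2. Choose sites that clear every nucleus by more than the reach of damage in pilot cuts. Aim a separate set over nuclei, since the link is only a correlation and needs checking on your microscope.
3. Reimage the nuclei, and have someone score damage without seeing the movement.
4. Run particle image velocimetry from one second before to five seconds after cutting. A vector v at p points towards the cut c when v·(c−p) is positive.
5. Tabulate direction against nuclear damage.

Fit the model to cuts that spared nuclei, adding contractile edges only if outward movement persists there. Be cautious about converting inward speed to edge force, because neighbours may be pushing into whole cells that have lost their microtubules.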